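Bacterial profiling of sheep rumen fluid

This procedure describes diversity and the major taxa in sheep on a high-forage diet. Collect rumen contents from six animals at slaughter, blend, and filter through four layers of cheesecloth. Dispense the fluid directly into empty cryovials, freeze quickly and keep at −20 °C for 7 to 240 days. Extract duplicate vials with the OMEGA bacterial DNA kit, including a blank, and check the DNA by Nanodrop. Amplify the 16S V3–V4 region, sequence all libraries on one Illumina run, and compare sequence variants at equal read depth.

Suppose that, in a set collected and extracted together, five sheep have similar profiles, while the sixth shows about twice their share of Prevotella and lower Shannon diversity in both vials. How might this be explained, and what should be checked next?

Let's list what differs between the sixth sheep and the others. Freezing at −20 °C without cryoprotectant can alter recovery of Gram-negative organisms such as Prevotella, so comparing 7 days with 240 could mislead us. But this set was collected and extracted together, giving every vial the same storage time. Storage and lysis biases may shift all six profiles, but they would have to act very differently on both vials from one animal to produce this result. That is unlikely.

What about sampling? Both vials come from one filtrate, so their agreement doesn't check the blending or straining. Prevotella tends to be richer in the liquid fraction, and releasing fewer fibre-associated cells could raise its share. With consistent handling, though, a doubling is more readily explained by ordinary variation between sheep.

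We should read this as most likely a real difference in that animal's rumen community at slaughter, perhaps from recent feeding, feed selection or pH. The lower Shannon diversity may simply follow from Prevotella's dominance. Next we should check feeding, health and collection records, confirm that the blank is clean, and measure volatile fatty acids in spare fluid. We can also recalculate diversity without Prevotella, at equal depth, to see whether the remaining community differs.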